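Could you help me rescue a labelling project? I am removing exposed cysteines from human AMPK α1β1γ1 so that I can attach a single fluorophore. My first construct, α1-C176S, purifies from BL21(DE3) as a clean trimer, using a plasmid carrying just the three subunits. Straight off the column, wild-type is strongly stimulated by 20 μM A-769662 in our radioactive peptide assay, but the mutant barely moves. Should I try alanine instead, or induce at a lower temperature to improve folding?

Keep the construct for now. Bacterial wild-type typically arrives with over half its β1-Ser108 autophosphorylated, which stabilises the A-769662 pocket. C176S arrives without detectable phosphate there, so even well-folded protein would give your result. This behaviour has not been widely replicated, so verify it as follows.

1. Blot equal amounts of both untreated proteins for total α1, total β1, pThr172 and pSer108, alongside CaMKK2-treated wild-type. The untreated pair should have equal totals and no pThr172, with pSer108 confined to wild-type.
2. Assay the mutant with A-769662 and AMP together. Synergistic activation shows that it is functional.
3. Most importantly, give both proteins CaMKK2 and MgATP, sampling until pThr172 and pSer108 stop rising. Use mass spectrometry if available, since the nearby substitution could alter pThr172 antibody binding.
4. Repeat your comparison on these matched stocks. The mutant should now respond to AMP and A-769662 separately.

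If it does, continue towards labelling, rechecking phosphorylation after each further cysteine replacement. Your untreated stock also provides a Ser108-unphosphorylated control that needs no phosphatase.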